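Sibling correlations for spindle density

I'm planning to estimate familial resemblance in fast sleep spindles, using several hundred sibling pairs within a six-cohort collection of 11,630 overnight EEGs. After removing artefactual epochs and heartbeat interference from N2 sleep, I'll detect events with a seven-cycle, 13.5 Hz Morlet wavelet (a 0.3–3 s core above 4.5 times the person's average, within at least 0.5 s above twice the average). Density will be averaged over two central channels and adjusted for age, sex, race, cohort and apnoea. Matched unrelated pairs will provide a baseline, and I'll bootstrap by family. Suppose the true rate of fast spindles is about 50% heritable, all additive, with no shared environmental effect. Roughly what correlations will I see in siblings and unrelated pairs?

Full siblings share half their additive genetic variation on average, so with 50% heritability and no shared environment, their true spindle rates should correlate at 0.5 × 0.5 = 0.25. What you observe depends on how faithfully detected density follows that rate.

One concern is that the detector measures something partly of its own making. A 13.5 Hz wavelet favours some spindle frequencies, and a threshold tied to each person's average depends on their background activity and spindle amplitude. Those traits can themselves be familial, so they could add resemblance as well as noise. To change the answer much, though, they would have to account for a large share of the variation in density and have a very different heritability. A seven-cycle wavelet is broad enough to cover the usual fast spindle range, and the relative threshold cancels overall signal scale. Another detector might give quite different absolute counts, but I would expect broadly similar rankings and a similar sibling correlation.

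The other consideration is that one night measures a person's usual rate imperfectly. Independent error multiplies the correlation by the reliability, so you would need reliability as low as 0.5 to halve it. Spindle density is a stable individual trait, and a night of N2 usually supplies hundreds of events. A rough reliability of 0.8–0.9 is more plausible, giving 0.20–0.23.

You should see a sibling correlation of about 0.2–0.25 and an unrelated-pair correlation of about zero, taking the 50% to apply to the variation left after adjustment. Matching should not create resemblance in the unrelated pairs once the matching variables have been regressed out. With several hundred pairs, each estimate will have a 95% interval of roughly ±0.1, and doubling the sibling correlation should give a heritability of around 0.4–0.5.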